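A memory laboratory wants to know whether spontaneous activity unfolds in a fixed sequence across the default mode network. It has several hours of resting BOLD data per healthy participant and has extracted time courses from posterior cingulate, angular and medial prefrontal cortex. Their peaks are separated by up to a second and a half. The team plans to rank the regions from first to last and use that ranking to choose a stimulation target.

Start with how region i produces its signal:

yᵢ = hᵢ ∗ (g + nᵢ) + noise.

Here hᵢ is the local hemodynamic response, ∗ denotes convolution, g is a global trigger, and nᵢ is network activity. If hᵢ delays slow fluctuations by dᵢ, even perfectly simultaneous input gives regions i and j a lag of dᵢ − dⱼ. Response delays vary by seconds, compared with about half a second for arterial arrival, so they probably dominate.

Removing the global contribution, even with regional shifts, leaves hᵢ ∗ nᵢ. The delay remains, and a raw ranking could simply select the fastest vessels.

Therefore, before any global regression, filter to 0.01–0.1 Hz and estimate dᵢ as the τ maximizing corr[yᵢ(t+τ), gray matter mean(t)]. Then calculate:

Corrected lag = observed lag − (dᵢ − dⱼ).

Rank only differences that remain reproducible. This correction is approximate, because global lags may include neural timing.

Support is mixed and comes most directly from visual cortex. Check your network by extracting it with spatial then temporal independent component analysis, mapping lags against its own time course, and correlating that map with the global one.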